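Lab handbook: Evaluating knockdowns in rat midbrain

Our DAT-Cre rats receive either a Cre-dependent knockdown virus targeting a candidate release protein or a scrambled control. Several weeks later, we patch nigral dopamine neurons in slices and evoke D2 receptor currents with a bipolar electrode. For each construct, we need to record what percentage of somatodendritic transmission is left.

The electrode also excites norepinephrine axons, whose transmitter activates D2 receptors. The knockdown spares them, so raw amplitudes exaggerate what survives. In mice, they can supply half of a small residual current. Their share in rats may differ, so measure it.

1. Block AMPA, NMDA, GABA-A and GABA-B receptors to remove other synaptic currents. Use one cell per slice to avoid drug carryover.
2. Allow five minutes after break-in for stabilization, then stimulate once per minute. Average three stable peaks (B).
3. **Give both groups 1 µM UK14,304 for about eight minutes.** This α2 agonist suppresses norepinephrine axons through their autoreceptors. Average three plateau peaks (U).
4. Change to the α2 antagonist idazoxan, 1 µM, for eight minutes, because recovery toward B separates drug action from rundown.
5. Average within rats, then across them, since animals are the independent units. Report 100 × mean U(knockdown) / mean U(scrambled) beside the uncorrected ratio.
6. Compare B − U between groups, because a spared input should contribute similar absolute currents.

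Label the result UK14,304-resistant transmission, since suppression may be incomplete.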